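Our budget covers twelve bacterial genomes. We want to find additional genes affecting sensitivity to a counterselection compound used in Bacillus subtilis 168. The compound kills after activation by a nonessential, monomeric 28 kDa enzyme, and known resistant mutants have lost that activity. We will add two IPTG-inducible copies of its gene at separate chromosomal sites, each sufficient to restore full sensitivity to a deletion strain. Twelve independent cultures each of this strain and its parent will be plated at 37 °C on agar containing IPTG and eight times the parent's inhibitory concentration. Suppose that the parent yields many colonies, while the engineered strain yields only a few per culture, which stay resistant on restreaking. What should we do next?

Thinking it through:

The drop in colony numbers is what we would expect if the extra copies had closed the easy route to resistance. The parent needs only one inactivating mutation, whereas the engineered strain has the native gene plus two others, each sufficient for killing. Even at a generous loss frequency of one in a million per copy, three independent losses would be far beyond the reach of any plate.

The copies are not entirely independent, though, because recombination can spread a mutation between matching sequences as the culture grows. That still requires an initial mutation followed by two conversions. Allowing one in a thousand for each conversion gives about one cell in a trillion, against perhaps a billion plated, so this is unlikely to explain several colonies per culture. A single defective copy is also unlikely to poison the others, since the enzyme works as a monomer.

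Both added copies depend on IPTG, so one regulatory mutation might silence them together. The native gene would remain active, however, and would need its own mutation, again multiplying two rare events. Losing the repressor would merely leave expression switched on. A mutation that deprived all three copies of a cofactor, or kept the compound out of the cell, would be just the kind of finding we want.

We could also be seeing cells that tolerated the compound temporarily, but growth at eight times the inhibitory concentration and continued resistance on restreaking argue strongly for inherited changes. Colonies from one culture may be siblings, while those from separate cultures should represent separate events.

We should go ahead and sequence twelve resistant isolates of the engineered strain, one from each culture. Variants shared by all twelve will most likely be strain background, and genes hit by different mutations in several isolates will be our strongest candidates. It is likely that these genomes will reveal changes beyond the activating enzyme's gene, so the budget is well spent on them.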